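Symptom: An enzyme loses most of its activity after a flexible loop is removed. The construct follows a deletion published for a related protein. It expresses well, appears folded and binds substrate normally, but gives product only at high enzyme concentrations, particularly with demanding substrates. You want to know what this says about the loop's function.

Possible cause: The deletion may include an ordered hinge residue that positions the substrate. Its loss alone can cripple catalysis while leaving overall binding, and activity on easy substrates, largely intact.

Action: Inspect both endpoints in a substrate-bound structure of your enzyme or a homolog, and flag nearby contacts. Lacking a structure, flag conserved edge residues, especially arginine and lysine if the substrate is DNA. Build a deletion confined to the disordered interior, a version of the original with just the suspect put back, and an alanine mutant of each suspect in the intact enzyme. If nothing stands out, shorten the original deletion from each end in turn. Titrate everything alongside wild type across three orders of magnitude, comparing the amounts needed for equal conversion.

Interpretation: An active interior deletion and add-back, together with a weak point mutant, identify the hinge. A folded but weak interior deletion suggests that the body matters, so mutate its conserved residues in combination. Repeat the comparison for every activity you intend to discuss.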